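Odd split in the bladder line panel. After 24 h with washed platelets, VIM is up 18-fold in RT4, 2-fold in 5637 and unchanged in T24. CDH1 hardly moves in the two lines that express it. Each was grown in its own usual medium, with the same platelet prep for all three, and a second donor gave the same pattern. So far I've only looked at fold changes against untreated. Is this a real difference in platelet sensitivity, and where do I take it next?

My best bet is that the split mostly reflects baseline VIM. RT4 is strongly epithelial with almost none, so a tiny absolute gain looks huge, whereas T24 is already vimentin rich and has little room to rise. The second donor shows reproducibility, but you can't rank sensitivity yet.

Start by plotting your existing data as ΔCt against the reference genes. If RT4 goes from Ct 35 to 31, its fold change rests on a noisy denominator and may still leave it far below untreated T24.

Then I'd repeat with these changes:

- Use one medium with the same low serum, around 0.5%, and matched confluence, since calcium and serum affect platelet activation.
- Include 5 ng/mL TGF-β1 as a positive control. A response to this but not to platelets suggests a platelet-specific difference.
- Measure pSMAD2 at 1 h and SERPINE1 and SNAI2 at 6 and 24 h, which can reveal a response despite high VIM.
- Run a platelet-only sample, because RNA from platelets or contaminating leukocytes could matter against RT4's low background.

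Flat CDH1 at 24 h is common, so check vimentin and E-cadherin staining at 48 to 72 h, which also shows whether only a few RT4 cells respond. If the early readouts still differ, compare sensitivity by titrating 10, 30 and 100 platelets per cell across three donors.

If a line responds only to TGF-β1, medium calcium may be activating the platelets prematurely. Try titrating EGTA, added just before them, around your medium's calcium concentration (about 2 mM for DMEM, much less for RPMI or McCoy's). It may not help every line, and excess can abolish induction, so check that baseline VIM, the TGF-β1 response and attachment stay unchanged.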